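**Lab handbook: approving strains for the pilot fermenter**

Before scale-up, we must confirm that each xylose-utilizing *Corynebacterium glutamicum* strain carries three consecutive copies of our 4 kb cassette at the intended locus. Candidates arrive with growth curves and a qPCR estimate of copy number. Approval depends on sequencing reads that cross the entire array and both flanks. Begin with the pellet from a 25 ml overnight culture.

1. Avoid beads, because 2–8 kb fragments cannot span the array.
2. Resuspend in 2 ml of 250 mM NaCl, 5 mM DTT, 2 mM EDTA, 1 mg/ml RNase A and 2% each of Tween-80, Triton X-100 and SDS.
3. Add 30 units of Zymolyase 100T, since detergents alone fail. Yeast glucan is absent, but the preparation's protease may assist.
4. Incubate for 30 minutes at 50°C to encourage proteolysis, then 3 hours at 37°C.
5. Extract with phenol-chloroform and precipitate with isopropanol, inverting to preserve length.
6. Verify roughly 20 kb by gel, as this method is lightly tested. Reads may be shorter, so count those spanning the array before approving.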